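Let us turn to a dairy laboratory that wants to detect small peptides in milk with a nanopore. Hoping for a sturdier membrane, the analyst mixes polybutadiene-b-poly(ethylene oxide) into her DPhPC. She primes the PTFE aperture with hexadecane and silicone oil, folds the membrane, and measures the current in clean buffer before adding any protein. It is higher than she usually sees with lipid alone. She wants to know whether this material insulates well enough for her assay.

She cannot judge until the oil suits the membrane. DPhPC accepts either hexadecane or the mixture, but the hybrid reportedly leaks when silicone oil is included. She should start over with silicone-free equipment, apply 4% v/v hexadecane in pentane, and wait two minutes before proceeding. Because the evidence is only qualitative, she should measure baseline conductance on several membranes of each material with each oil. If only the hybrid with silicone oil leaks, she keeps the polymer and changes the pretreatment. Remember that treating two membranes identically does not ensure equal seals.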